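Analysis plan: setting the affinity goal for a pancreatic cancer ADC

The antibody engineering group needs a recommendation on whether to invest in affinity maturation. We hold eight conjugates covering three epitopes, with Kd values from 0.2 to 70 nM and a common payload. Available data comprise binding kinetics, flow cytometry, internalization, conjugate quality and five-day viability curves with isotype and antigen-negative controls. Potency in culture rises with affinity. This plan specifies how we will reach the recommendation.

Viability curves arise from two processes, uptake through the antigen and background killing through pinocytosis or free payload. With a potent payload, background killing can occur before a moderate, fast-dissociating binder occupies much antigen. That conjugate then resembles isotype, yet may perform best in tumors because it escapes trapping near vessels and clears more slowly. An affinity goal derived from these curves could point engineering in the wrong direction.

1. We will admit every conjugate that passes quality checks, internalizes and binds cells specifically after conjugation, with titrations extending well above Kd.

2. We will report viability as a description of payload sensitivity and background killing, with no selectivity threshold, however lenient. Each curve will be annotated with C/(C + Kd), where C is the isotype IC50. This occupancy estimate ignores avidity, but low values will flag negative results as uninformative. Any reduction in panel size will preserve the range of affinities and epitopes.

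3. Xenograft arms will receive equimolar doses at matched drug loading. An isotype ADC arm will test target dependence.

4. Doses will fall about threefold until candidates separate, and tumors will be followed for six to seven weeks. A tie at high dose or an early time point will not count as equivalence.

5. We will assess penetration by human IgG staining at 24–72 hours and measure circulating antibody for at least three weeks, because clearance may diverge only after the first.

6. We will rank on durable low-dose control and tolerability, noting that mice cannot reveal on-target toxicity in normal tissues if the antibodies do not bind mouse antigen.

We will recommend maturation only if this ranking favors tighter binding. Evidence for a moderate-affinity advantage is thin, its size depends on payload, and epitope varies within our panel. Any numerical Kd goal will therefore require confirmation with affinity variants of one antibody.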